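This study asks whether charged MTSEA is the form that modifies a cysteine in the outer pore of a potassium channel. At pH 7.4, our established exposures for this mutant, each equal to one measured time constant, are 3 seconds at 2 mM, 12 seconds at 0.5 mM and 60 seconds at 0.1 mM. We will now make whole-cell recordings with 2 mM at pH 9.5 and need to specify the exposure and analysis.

We will use ordinary bimolecular kinetics, τ = 1/(kC), where C is the active concentration. That treatment fails when modification approaches a maximal rate, as it may when bound reagent waits for a slow conformational change. The time constant then levels off at high concentration. Here, total concentration multiplied by time constant is 6 mM·s throughout, so τ against 1/C has a negligible intercept. The planned charged concentration also falls within the established range, and no saturation term is needed.

1. We will measure the pH of each freshly prepared solution and calculate its charged fraction as 1/(1 + 10^(pH − 8.5)). This is about 0.93 at pH 7.4 and 0.091 at pH 9.5.

2. We will predict the time constant by proportion. If the charged form reacts, k is about 180 per molar per second, and τ should rise from 3 to about 30 seconds if k is unchanged. If the neutral form reacts, its roughly twelvefold increase should speed modification.

3. We will allow 150 seconds of cumulative exposure, or five of the longer predicted time constants, and continue if there is no plateau. The first applications will be brief enough to resolve a faster reaction.

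4. We will correct rundown using alternating sweeps without reagent, exclude reversible block by measuring after washout, and scavenge permeating reagent with intracellular cysteine.

5. We will fit each cell's corrected current against cumulative exposure with a single exponential and report k = 1/(τC), with its uncertainty, for each candidate form.

Roughly tenfold slowing will favor the charged form. Acceleration will be compatible with the neutral form, although increased cysteine ionization could also produce it. For any outcome that departs from the charged prediction, we will examine ionization, reagent hydrolysis and pH-dependent gating before assigning the species.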